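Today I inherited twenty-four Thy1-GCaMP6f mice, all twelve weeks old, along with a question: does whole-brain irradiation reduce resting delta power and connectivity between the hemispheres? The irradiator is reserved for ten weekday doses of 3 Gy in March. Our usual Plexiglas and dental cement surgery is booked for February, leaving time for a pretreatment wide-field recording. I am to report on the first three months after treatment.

February's surgery needs to move. Those windows would take all 30 Gy and could lose clarity, weakening both of my readouts even if the neurons were fine. Baselines and shams would offer no protection, since neither involves an exposed window.

I'll give up the pretreatment recording and randomize twelve mice to irradiation and twelve to anesthesia alone. All will get windows about 7–14 days after the final dose, scalp and weight permitting, although that interval is unvalidated. After recovery and a week of head-fixation practice, I'll record both groups around days 28, 56 and 84 after the final dose, keeping mouse and window ages aligned.

Each session will include fixed-setting checks of raw brightness, reflectance and vessel definition. After hemoglobin correction, I'll compare networks and whole spectra. A selective deficit at 0.5–4 Hz, above the noise floor, would favor biology, whereas an even drop would make me question the optics.

Support for this precaution is limited. Still, I'd only restore baselines after verifying in live mice that exposed windows match sham windows through day 84.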